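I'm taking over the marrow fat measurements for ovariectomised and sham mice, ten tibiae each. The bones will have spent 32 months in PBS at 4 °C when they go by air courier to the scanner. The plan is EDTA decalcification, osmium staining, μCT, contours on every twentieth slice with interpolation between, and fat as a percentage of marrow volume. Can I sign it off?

This treats each cavity as having stayed sealed through years of waiting and a journey. If a compartment drains but keeps its shape, the numerator shrinks and the denominator doesn't, so the percentage just looks low.

That can happen to these bones. Old, flown tibiae sometimes rupture at the proximal shaft and lose marrow, though I can't pin that on either storage or flight. My interpolation could draw a tidy boundary straight across the hole. I'd underestimate proximal and total fat, and might report that ovariectomy does little. A well-stained distal end wouldn't clear the bone, since fat there is unaffected.

I'll sign once the protocol includes a look at the wall. Before drawing any contours, I'll go through coded cross-sections with the faint cortex visible, and flag splits with absent or protruding marrow. Within each surgical group I'll compare flagged and intact bones, expecting lower proximal but similar distal values. Proximal and total results will use intact bones only. Undamaged distal regions can stay if that comparison agrees, with sample sizes given separately.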